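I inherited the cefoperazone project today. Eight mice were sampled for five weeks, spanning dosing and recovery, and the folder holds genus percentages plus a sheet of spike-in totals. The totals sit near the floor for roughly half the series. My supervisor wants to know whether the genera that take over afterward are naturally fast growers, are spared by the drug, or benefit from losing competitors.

My instinct is to fit log-ratio Lotka-Volterra equations and rank the intercepts as growth rates. But if half the totals are almost zero, the rest average twice the mean, giving total/mean a variance of roughly 1 or more. That is the danger zone, so I'll calculate it first.

I would have worried about interactions, the only term that load multiplies. In fact, they tend to stay fairly close to their absolute counterparts, and drug effects closer still. It is growth that can become unrecognizable. Perhaps the intercept soaks up the missing load, though that explanation is untested.

This guidance has slender support, so I'll run both versions. After smoothing zeros and picking a steady, ever-present reference, I'll ridge-regress daily log-ratio changes on prior proportions and dosing. Then I'll repeat with log-abundance changes and abundances, using proportion times scaled load. Subtracting the reference's parameters from that second fit lets me correlate each class separately.

If the variance is as I expect, the percentages can inform the drug and competitor questions, but I won't use them to call anything a fast grower.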